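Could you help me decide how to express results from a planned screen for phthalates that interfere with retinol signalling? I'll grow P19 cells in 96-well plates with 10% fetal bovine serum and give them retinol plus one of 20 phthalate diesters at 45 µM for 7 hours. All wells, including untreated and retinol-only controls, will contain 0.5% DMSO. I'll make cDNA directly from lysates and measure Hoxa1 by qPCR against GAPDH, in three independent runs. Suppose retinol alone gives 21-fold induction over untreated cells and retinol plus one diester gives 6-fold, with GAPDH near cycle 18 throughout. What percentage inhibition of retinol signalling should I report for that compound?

Let's put untreated cells at 1, retinol at 21 and the combination at 6. Retinol adds 20 units above baseline, and only 5 remain with the diester. Now suppose we reported that loss and it proved misleading. What could our controls have missed?

The first candidate is that the compound damaged the cells. But we make cDNA directly from lysates, without equalising RNA input, so GAPDH also gives us a rough measure of the material left in each well. Losing about 70% of the cells would delay it by nearly two cycles, and we see it holding near 18. Simple cell loss would also reduce both transcripts and largely cancel in the ratio. Substantial killing within seven hours is therefore a poor explanation.

A subtler possibility is that living cells transcribe less overall, with long-lived GAPDH mRNA concealing the change. We would need a severe shutdown to remove most of the induction, which is unlikely from 45 µM diester in 10% serum over this period. It belongs in the follow-up of hits, where an unrelated inducible gene would test specificity, and it doesn't alter the calculation.

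So we report 75% inhibition of retinol-induced Hoxa1 expression at 45 µM, from 100 × (21 − 6)/(21 − 1). Using 1 − 6/21 gives 71%, but wrongly counts baseline expression as part of the retinol response. We calculate the percentage from linear fold changes against each run's own controls, then give the mean and spread across the three runs.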